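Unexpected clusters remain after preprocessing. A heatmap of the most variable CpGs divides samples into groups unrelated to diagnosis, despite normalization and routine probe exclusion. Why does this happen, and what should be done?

The likeliest explanation is that selecting the most variable CpGs has enriched for genotype effects. Variants at or near a CpG can produce enormous beta differences that survive normalization, and routine exclusion lists miss some, along with real methylation QTLs. Diagnosis usually has much smaller effects, so its absence from this heatmap does not mean the study failed.

Plot beta values for a few dozen probes driving the split. Two or three discrete bands, often near 0, 0.5 and 1, suggest genotype. Flag these with gaphunter in minfi or MethylToSNP, check them against gnomAD, and recluster without them. If the probes are mostly on X or Y, check sex and use autosomes only. If you need X later, count your SNP list's X entries and switch to a recent annotation if there are few or none, since some older lists omit that chromosome.

Broad, continuous shifts point instead to cell composition or batch. Compare the leading principal components with estimated cell proportions, plate, slide, array position, conversion controls and signal intensity, as well as age and ancestry. Remove samples only for demonstrable quality or identity problems.

Then test diagnosis directly, using limma on M values with the relevant covariates. If the structure remains unexplained, add surrogate variables estimated with diagnosis protected, and inspect the QQ plot. Cross-tabulate diagnosis against batch first, because complete confounding can only be resolved by rerunning samples in a balanced layout.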